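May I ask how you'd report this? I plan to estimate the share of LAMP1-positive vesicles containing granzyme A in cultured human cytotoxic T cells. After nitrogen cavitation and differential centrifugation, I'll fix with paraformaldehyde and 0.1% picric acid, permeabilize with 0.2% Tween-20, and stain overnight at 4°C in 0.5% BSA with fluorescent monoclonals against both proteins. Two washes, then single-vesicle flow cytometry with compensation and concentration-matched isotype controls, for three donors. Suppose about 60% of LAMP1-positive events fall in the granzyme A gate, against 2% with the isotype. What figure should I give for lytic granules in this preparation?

The first consideration is whether antibody sticks to, or is trapped in, fixed vesicles. An IgG is roughly 10–15 nm across, against roughly 300–1,000 nm for a granule, and an overnight incubation leaves ample time for entry. Passive retention is small, however. At an assumed 5 µg/mL, a 500 nm vesicle holds only about one free antibody molecule before washing, whereas detection needs roughly tens to hundreds, and a granule plausibly contains thousands of granzyme molecules. Sticking to the fixed matrix could add more, but the concentration-matched isotype experiences the same matrix and washes and gives only 2%. Isotypes are imperfect matches, yet the granzyme antibody would need to be far stickier to produce a thirtyfold excess of positive events. That is unlikely in BSA and detergent.

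Coincident detection or clumping could also merge a granule with an ordinary lysosome, which the isotype would not reveal. At a rough 1,000 particles per second and a 10 µs window, coincidence is about 1%. It would take a far more crowded or heavily aggregated sample to shift the result substantially. Nothing here suggests that, and a stable percentage on dilution would exclude coincidence.

In the opposite direction, granules might leak their contents or stain too dimly to count. Nitrogen cavitation generally preserves organelles, and granzymes are packed on a proteoglycan core and fixed before permeabilization, so this is more likely to cause a modest undercount than a different answer. A majority of positive vesicles is also reasonable in cytotoxic T cells, whose lysosomes largely serve as secretory granules.

The figure to report is about 60% of LAMP1-positive vesicles containing detectable granzyme A, operationally defined as lytic granules, with the 2% isotype background and the range across the three donors alongside. Background correction gives 58–59%, an immaterial change. The denominator should be stated as LAMP1-positive events in this fraction, rather than all vesicles.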